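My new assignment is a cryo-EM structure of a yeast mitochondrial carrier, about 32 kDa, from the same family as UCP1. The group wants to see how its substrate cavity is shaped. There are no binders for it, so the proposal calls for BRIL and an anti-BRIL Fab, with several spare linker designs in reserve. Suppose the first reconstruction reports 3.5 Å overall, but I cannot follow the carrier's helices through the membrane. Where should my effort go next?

That overall figure would mostly describe the Fab and BRIL. A carefully designed BRIL fusion can be well resolved while its small membrane partner stays too blurred to build, as happens with human MTCH2. For that protein, a grafted UCP1 loop and an enlarged nanobody give a buildable map, probably because the mass is held more firmly. The approach is untested in SLC25 carriers like mine, but having UCP1 as a relative makes it a better next attempt than the spare linkers.

First I'll rerun the existing particles with a mask around the carrier. If the helices become buildable, I can stop there.

If they don't, I'll align my carrier with UCP1 and find the loop corresponding to UCP1 residues 198–218, which nanobody pMb65 binds. I want a similar length, poor conservation and tolerance of mutation, because I am giving up the native loop. Then I'll swap in the UCP1 segment, taking the boundaries from my own alignment.

The nanobody is small, so it needs enlarging. I'll trim its first three residues and make V5R, A17P, P27A, K89E, Q123K and Q126P, which let NabFab bind. I'll also have to purify NabFab and the anti-Fab nanobody.

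For the carrier, I'll begin with 2% undecyl maltoside for extraction and 0.07% for purification. Carrier, pMb65, NabFab and anti-Fab nanobody go together at 1:1.5:2:2.5 molar, overnight at 4°C, and then over a size exclusion column.

Two results decide whether I proceed. The chimera should still transport its substrate, and a gel of the peak should show all four proteins. If either is missing, I redesign the graft. With both in hand, I'll freeze at 3.4–5.9 mg/ml, collect, and take the data through global CTF refinement, reference-based motion correction, nonuniform refinement and a final local refinement on the carrier.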